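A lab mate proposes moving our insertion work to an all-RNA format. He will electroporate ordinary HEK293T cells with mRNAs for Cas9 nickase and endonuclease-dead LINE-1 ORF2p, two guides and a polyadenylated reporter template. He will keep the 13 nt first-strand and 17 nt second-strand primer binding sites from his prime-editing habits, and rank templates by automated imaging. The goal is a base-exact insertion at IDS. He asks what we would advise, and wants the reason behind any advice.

Start with 30 nt for both primer binding sites, and choose templates by sequencing both junctions as well as counting bright cells.

The practical reason is well established in one setting, a 1.1 kb cassette at AAVS1 in HEK293T cells with stable Cas9 H840A. There, his lengths leave indels in about half of first-strand junction reads from expressing cells, while the second-strand junction is nearly clean. Imaging cannot see this. Two 30 nt sites give about four clean first-strand reads in five at similar efficiency, and 50 nt lowers efficiency. IDS junctions are nearly all clean at 30 nt in those cells, but how much length matters there, or with RNA delivery, is not established.

The mechanism is much less certain. Faulty alleles often include the template between the first-strand site and the poly(A) tail. ORF2p favors poly(A) and tolerates mismatched primers, so it might sometimes begin on the tail. That end could also suffer from its shorter site, its sequence or repair at its nick. The 40–80 bp deletions that also occur are unexplained.

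He should proceed as follows.

1. Edit independent pools, measure the insertion rate and sort expressing cells.
2. Sequence the two junctions separately, with gel cuts and analysis windows that retain longer and shorter alleles.
3. Score the indel-free fraction at each end.
4. Match the commonest errors against the complete RNA, listing insertions and deletions separately.
5. Verify the payload with long reads across the insertion, which clean ends cannot replace.
6. Reassess both ends after every redesign. There is weak evidence that 30 nt sites sometimes bring payload deletions beside the second-strand site.

Should errors persist, new guides are the first thing to try, though they may not help. He should adopt the RNA format when both junctions are clean enough for his exact insertion and the yield is workable.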